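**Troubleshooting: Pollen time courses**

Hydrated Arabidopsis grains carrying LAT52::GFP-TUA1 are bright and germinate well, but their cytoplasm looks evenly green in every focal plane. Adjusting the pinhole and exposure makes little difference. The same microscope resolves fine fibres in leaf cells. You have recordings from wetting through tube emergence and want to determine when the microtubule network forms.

**Likely cause:** The reporter is missing the network. Tubulin fusions rarely reveal filaments in these grains, even under native promoters in matching mutants. Switching to EB1 also fails.

**Fix:** Express the MAP4 microtubule-binding domain with N-terminal mCherry or mEGFP from LAT52. Choose a moderately bright line showing filaments in both grains and tubes, and make it homozygous.

**Check:** Success varies between laboratories, so compare both stages with wild-type anti-β-tubulin immunofluorescence and discard over-bundled lines. Confirm that germination, tube elongation and seed set are normal, as expected at moderate expression.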